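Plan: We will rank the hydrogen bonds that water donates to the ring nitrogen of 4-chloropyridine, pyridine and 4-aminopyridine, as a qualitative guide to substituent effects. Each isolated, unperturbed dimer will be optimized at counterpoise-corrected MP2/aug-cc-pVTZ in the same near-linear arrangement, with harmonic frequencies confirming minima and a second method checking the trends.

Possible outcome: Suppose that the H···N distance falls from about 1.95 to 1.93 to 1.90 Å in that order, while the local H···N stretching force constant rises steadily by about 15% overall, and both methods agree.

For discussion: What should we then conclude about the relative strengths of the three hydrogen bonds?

The distance and the force constant would point the same way, and in the direction we expect chemically. Chlorine withdraws electron density from the ring and should make the nitrogen a poorer acceptor, while a para amino group donates by resonance and should make it a better one.

Both quantities describe the bottom of the potential well, so we should ask whether they could disagree with its depth. That can happen when we compare different kinds of bond, or when a scaffold, crystal packing or an applied field forces a contact to be short and stiff. Our dimers are isolated and freely relaxed, with the same donor, the same acceptor atom and the same near-linear geometry. Their wells should have very similar shapes, so we expect shorter, stiffer and deeper to go together.

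A second contact could blur the picture, but the substituents sit across the ring, too far away to crowd the water or bind it directly. Any weak attraction to a neighbouring ring hydrogen is available in all three. Water could bind at the amino group in another structure, but that would not be the bond we are ranking. Nor are we near proton transfer, since 1.90 Å is still an ordinary neutral hydrogen bond.

An intermolecular stretching frequency could mislead us through differing masses and mixing with other motions, but the local force constant avoids both. The distance steps of 0.02 and 0.03 Å are small, yet errors should largely cancel across such similar molecules. Counterpoise correction with this basis leaves little room for a superposition artefact, and agreement with a second method makes an MP2 peculiarity unlikely. Anharmonicity should shift all three similarly without reordering them.

If the results come out this way, we can conclude with good confidence that the hydrogen bond is weakest to 4-chloropyridine, intermediate to pyridine and strongest to 4-aminopyridine. The 15% describes the change in stiffness, and the qualitative ranking we want needs no further calculation.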